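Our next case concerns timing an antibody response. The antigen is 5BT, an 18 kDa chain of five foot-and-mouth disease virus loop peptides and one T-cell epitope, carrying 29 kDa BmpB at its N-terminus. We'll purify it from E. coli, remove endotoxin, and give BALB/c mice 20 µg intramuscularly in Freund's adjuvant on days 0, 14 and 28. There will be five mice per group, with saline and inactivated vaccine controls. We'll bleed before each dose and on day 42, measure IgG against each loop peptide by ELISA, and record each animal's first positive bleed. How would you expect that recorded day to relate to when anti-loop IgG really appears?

A foreign protein given at 20 µg in Freund's adjuvant usually produces detectable IgG after roughly seven to twelve days, with a substantial rise within a week of boosting. The depot sustains the response and IgG persists for days to weeks, so you are unlikely to miss a response that comes and goes between bleeds. Bleeding before each dose also avoids fresh antigen mopping up antibody.

I did consider whether BmpB, being the larger part of the fusion, could hide the loops or draw the response away from them. It will surely raise antibodies of its own, but to change your recorded day it would have to hold anti-loop IgG below the cutoff at an entire bleed. A chain of largely linear, flexible epitopes attached at one end is unlikely to be buried, and loop-specific B cells that take up the fusion can recruit BmpB-specific T-cell help. It is at least as likely to act as a useful carrier, and antibodies to it won't register on your peptide ELISAs.

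I would expect the recorded day to lag the true appearance of detectable IgG by anything up to fourteen days. Most immunised mice will probably first score positive on day 14 for the stronger loops, having crossed the threshold several days earlier. Weaker loops may first score on day 28, probably after crossing in the week following the first boost. Report onset as lying between the last negative and first positive bleeds, and add bleeds around days 7, 10 and 21 if you need finer timing.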